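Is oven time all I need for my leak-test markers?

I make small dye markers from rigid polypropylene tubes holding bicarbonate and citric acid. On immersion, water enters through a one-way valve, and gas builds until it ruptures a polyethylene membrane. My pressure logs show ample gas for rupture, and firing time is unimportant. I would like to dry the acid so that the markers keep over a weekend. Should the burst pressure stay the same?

Yes, it should. Drying the acid lowers burst pressure when the outlet is wetted gelatin, which appears to soften while the slower reaction catches up. Your membrane is polyethylene, so it keeps its strength in water and should rupture at essentially the same pressure even if the gas arrives somewhat later. Your valve also supplies the water for the reaction.

Go ahead and dry the acid, fill in dry air, and seal the markers in moisture-proof bags. Fire a few after the weekend as your routine batch check.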